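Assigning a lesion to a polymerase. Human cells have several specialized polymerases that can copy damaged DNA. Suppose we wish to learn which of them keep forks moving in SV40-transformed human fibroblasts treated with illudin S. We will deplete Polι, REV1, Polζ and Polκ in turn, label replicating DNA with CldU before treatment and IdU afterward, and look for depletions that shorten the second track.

The customary protocol adds IdU as soon as the drug is removed, and with illudin S this can miss the defect being sought. In at least one SV40-transformed fibroblast line, cells unable to modify PCNA at lysine 164 show only slight shortening at that moment. Labeled 3 h after washout, their IdU tracks are significantly shorter than their pre-drug CldU tracks, while wild-type cells show no significant shortening. An early pulse could thus lead us to dismiss a polymerase that matters.

The experiment is performed as follows.

1. Confirm each depletion. Prepare drug and vehicle dishes for each, and for wild-type cells given control siRNA.
2. Label with 25 µM CldU for 30 min.
3. Wash, and treat with 50 ng/ml illudin S or vehicle for 1 h.
4. Wash again, and incubate for 3 h in drug-free medium. This is the decisive step. The interval works, although it has not been shown to be ideal.
5. Label with 250 µM IdU for 30 min, then spread and stain the fibers.
6. Measure both colors. The pulses are 4 h apart, so do not restrict scoring to tracks that touch.
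7. Compare IdU with CldU length, looking for shortening that depends on the drug and exceeds any in the wild type.

Polκ depletion produces shortening on this schedule in that line, and so doubles as a positive control. Depletion of BRCA1 or RAD51 produces none, and loss of Polη does not sensitize the cells to illudin S, which makes all three unsuitable for that role.

In a different line or at a different dose, first compare wild-type and Polκ-depleted cells after waits of 0 and 3 h, with drug and vehicle. Retain the wait unless the two separate clearly and equally at both times. For the present panel, set a polymerase aside only if its tracks remain normal after the delay in a run where Polκ depletion shortens them.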